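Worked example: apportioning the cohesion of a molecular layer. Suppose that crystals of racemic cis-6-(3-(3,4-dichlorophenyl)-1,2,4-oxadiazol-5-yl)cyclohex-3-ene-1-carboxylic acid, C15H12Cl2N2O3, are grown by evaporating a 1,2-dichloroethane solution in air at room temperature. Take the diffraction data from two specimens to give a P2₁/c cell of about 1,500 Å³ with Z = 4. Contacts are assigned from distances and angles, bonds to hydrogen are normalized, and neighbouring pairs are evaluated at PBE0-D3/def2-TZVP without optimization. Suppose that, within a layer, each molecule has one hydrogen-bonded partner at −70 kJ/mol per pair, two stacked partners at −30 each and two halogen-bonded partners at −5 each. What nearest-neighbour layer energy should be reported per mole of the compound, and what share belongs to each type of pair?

I first want to know whether these pairs describe a crystal of the compound alone, since included dichloroethane could contribute contacts missing from the list. The cell gives 1,500/4 = 375 Å³ per molecule. With 22 non-hydrogen atoms, that is about 17 Å³ per atom, and a molar mass of 339.2 g/mol gives a density of about 1.50 g/cm³. Both are ordinary for a closely packed chlorinated organic compound. A dichloroethane molecule needs roughly another 100 Å³, so even a hemisolvate would be implausibly crowded. The solvent might select a polymorph, but that would not alter the accounting for the structure actually measured.

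Next I need to avoid double counting. Each pair energy belongs to two molecules, so each molecule receives half. The single hydrogen-bonded partner at −70 kJ/mol is consistent with a carboxylic acid inversion dimer, and that value already includes both hydrogen bonds. It must be halved just like the others. The interactions around one molecule sum to −70 + 2(−30) + 2(−5) = −140 kJ/mol, which is twice the energy per mole of compound.

I also wonder whether omitting optimization distorts the values. Here the crystal geometry is the one I want, and normalizing bonds to hydrogen corrects the main systematic error in the X-ray positions. Optimizing isolated pairs would move them away from the packing being analysed.

I would report a nearest-neighbour layer energy of −70 kJ per mole of compound. Hydrogen-bonded pairs contribute −35 kJ/mol, or 50%, stacked pairs contribute −30 kJ/mol, or about 43%, and halogen-bonded pairs contribute −5 kJ/mol, or about 7%. These shares describe whole-molecule pair interactions within the layer, and their sum is not the full lattice energy.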